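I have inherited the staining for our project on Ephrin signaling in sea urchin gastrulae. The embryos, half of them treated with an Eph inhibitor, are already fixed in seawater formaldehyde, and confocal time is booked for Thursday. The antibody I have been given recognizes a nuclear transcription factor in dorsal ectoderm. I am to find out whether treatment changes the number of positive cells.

I will stain both groups side by side as they are, then count positive nuclei against a DNA counterstain using one threshold. Seawater formaldehyde would worry me if I were mapping Ephrin itself, because it loses the fine basal projections, called cytonemes, that carry most of that signal. That job would need fresh embryos fixed for 20 minutes in formaldehyde with PIPES, EGTA and magnesium. My antigen sits in the nucleus, however, so losing projections cannot change my count. The tubes in the fridge will do.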